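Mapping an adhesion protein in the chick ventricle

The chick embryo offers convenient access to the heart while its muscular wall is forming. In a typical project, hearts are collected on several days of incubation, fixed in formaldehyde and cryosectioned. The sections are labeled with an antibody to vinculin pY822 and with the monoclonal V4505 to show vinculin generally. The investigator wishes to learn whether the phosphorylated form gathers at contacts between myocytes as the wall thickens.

The choice of V4505 as the reference stain deserves attention. In fixed developing mouse heart, this antibody and V9131 label adhesions yet leave the predominantly cytoplasmic, punctate pY822 pool unlabeled. Phosphorylation may change the protein's conformation, but that explanation is unconfirmed, and the poor overlap has only been described qualitatively. Whether chick behaves alike must be tested. An analysis restricted to double-positive structures would favor adhesions regardless of where most phosphorylated vinculin lay.

The remedy is to establish location and specificity without reference to the total stain. Begin by confirming that the phospho-antibody recognizes the chicken protein, and select early and late stages without assuming the mouse timetable. Label myocytes with alpha-actinin and their junctions with N-cadherin. Record whole cells by high-magnification confocal microscopy in single optical sections, and present individual channels beside the merge, with insets covering both cytoplasm and cell edge.

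Next, remove the epitope. The strongest control is a non-phosphorylatable mutant such as Y822F, which is unlikely to be available in chick. Instead, treat one section with phosphatase and its neighbor with buffer alone, and stain another with a second pY822 antibody. These checks are less conclusive, but signal that passes them while lacking V4505 labeling suggests that the monoclonal misses a pool in this species too.

Derive thresholds from the negative controls, subtract background, and measure phospho-intensity over the complete myocyte area. Then calculate R = J / C, where J is mean intensity at N-cadherin junctions and C is mean cytoplasmic intensity. An R that rises above one with age indicates growing enrichment at contacts. A pixelwise ratio to V4505 cannot be read as the phosphorylated fraction when the antibodies detect different molecules.

Finish by comparing stages on denaturing immunoblots. The phospho-band divided by the total band provides a separate check on the trend seen in sections.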